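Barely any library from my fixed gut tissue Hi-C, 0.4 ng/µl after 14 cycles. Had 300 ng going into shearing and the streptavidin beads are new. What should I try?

I'd first suspect too few biotinylated junctions, since 300 ng should give a workable library in 14 cycles. In gut, the likeliest reason is poor digestion from mucus and incompletely released nuclei. Rinse well, grind frozen, Dounce and filter before the SDS step. Next comes failed fill-in or ligation, so replace the biotin nucleotide, Klenow and ATP-containing ligase buffer. Gut nucleases can also degrade the DNA, which calls for immediate fixation and cold handling with EDTA during isolation. Finally, you could be losing material during size selection or adapter ligation.

The quickest way to separate these is a gel of decrosslinked aliquots taken before digestion, after digestion and after ligation. A smear at the start means degradation, large DNA after digestion means poor cutting, and no upward shift afterward means failed ligation. If all three look right, check fill-in by cutting a junction PCR product with ClaI (for DpnII or MboI), because unfilled ends ligate well without any biotin.

Also measure the DNA just before pulldown, aiming for 300 to 500 bp fragments, and run ordinary sheared DNA through your library reagents. Split the beads across several PCRs, as too many inhibit amplification.

If you kept the beads, you can reamplify them, but check that your product isn't adapter dimer and sequence shallowly first. Extra cycles won't restore complexity.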